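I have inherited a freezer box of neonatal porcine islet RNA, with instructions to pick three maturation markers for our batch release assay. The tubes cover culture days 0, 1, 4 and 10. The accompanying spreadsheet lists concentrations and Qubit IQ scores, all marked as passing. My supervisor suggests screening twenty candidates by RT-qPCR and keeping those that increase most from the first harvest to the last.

I should get electrophoretic RNA integrity numbers (RIN) before ranking anything. The first two harvests probably sit around RIN 2 to 3, and IQ can pass RNA that barely amplifies. Picking the biggest increases could therefore select whichever transcripts degrade most readily. I will reject tubes below 5, treat 5 to 7 cautiously, and rank only across harvests of comparable quality, probably days 4 and 10. Support for distrusting IQ is slim, so I will also compare both scores with raw reference Ct across my best and worst tubes.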